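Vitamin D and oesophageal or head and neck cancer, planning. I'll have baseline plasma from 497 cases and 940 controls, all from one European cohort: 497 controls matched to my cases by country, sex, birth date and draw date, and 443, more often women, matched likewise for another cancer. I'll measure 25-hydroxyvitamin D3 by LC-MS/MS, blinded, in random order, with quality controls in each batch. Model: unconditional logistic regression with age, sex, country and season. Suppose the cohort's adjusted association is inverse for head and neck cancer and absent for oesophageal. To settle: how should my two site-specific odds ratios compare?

If my odds ratios came out wrong despite clean quality controls, I would look at who entered the comparison, which no assay control can see. The 443 extra controls were chosen to resemble other patients and are more often women. But they come from the same cohort, and I adjust for sex, age, country and season, essentially the factors that selected them. To distort the answer, they would need substantially different vitamin D within those strata. That seems unlikely, and random run order prevents a batch difference from supplying one. I can confirm this by refitting with only my own matched controls.

I also wonder about smoking and alcohol, which my model omits. Smokers tend to have somewhat lower vitamin D and more of both cancers, so both estimates could drift downwards. Erasing the contrast would take much stronger confounding for oesophageal cancer, which I have no reason to expect. I would still add both covariates before interpreting the size of either estimate.

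I therefore expect the head and neck odds ratio to be below 1 per doubling of 25-hydroxyvitamin D3, and the oesophageal one to be near 1, with an interval spanning it. Pooling the controls should preserve that ordering. Claiming that the sites differ will need a direct heterogeneity test that allows for their shared controls.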